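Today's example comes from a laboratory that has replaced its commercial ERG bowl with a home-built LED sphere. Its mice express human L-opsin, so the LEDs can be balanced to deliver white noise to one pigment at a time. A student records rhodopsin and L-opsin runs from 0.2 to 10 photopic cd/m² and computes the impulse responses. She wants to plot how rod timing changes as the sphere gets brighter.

You might tell her to find the first trough and the next peak. In dim light that works, giving about 32 and 60 ms. But from roughly 2.5 to 10 cd/m², expect a rise near 15 ms and a dip near 40 ms. That looks like the cone response upside down, and it is almost as big. Call that dip the rod trough, and you have invented a slowing of the rods.

So she must sort before she measures. She cross-correlates against pigment excitation, because an individual LED may run in counterphase. She then lays each rhodopsin trace over three references: identically processed steady-background noise, her dimmest rod trace, and that level's L-opsin trace multiplied by minus one. Only clear rod shapes go on her latency and amplitude plots. Inverted traces get their own panel, with their sign intact.

Is her sphere faulty? Not necessarily, since a small silencing error is unlikely to produce so large a signal. Laboratories do not all agree on this reversal, though, so make those overlays on your own rig.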